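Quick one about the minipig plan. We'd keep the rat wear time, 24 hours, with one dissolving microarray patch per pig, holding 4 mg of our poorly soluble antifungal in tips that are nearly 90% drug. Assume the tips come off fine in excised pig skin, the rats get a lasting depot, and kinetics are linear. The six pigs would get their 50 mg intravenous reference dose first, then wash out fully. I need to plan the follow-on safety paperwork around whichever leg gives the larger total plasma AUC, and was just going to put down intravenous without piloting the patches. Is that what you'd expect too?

With linear kinetics, total AUC equals the systemically available dose divided by clearance, and each pig serves as its own reference. Even complete absorption of a 4 mg patch would give only 8% of the AUC from 50 mg intravenously. Reversing that order requires an effect larger than 12.5-fold.

The tips contain little polymer, so they may behave more like slowly dissolving drug implants than ordinary dissolving needles. That fits the rat depot and could prolong absorption well beyond the 24 hours of wear, but it cannot add drug. Occlusion by the backing could improve uptake, though only up to the same ceiling, while thicker pig skin or incomplete insertion would lower it.

On the intravenous side, a poorly soluble drug probably needs a solubilizer, which can alter distribution, and some drug could adsorb to tubing or precipitate. Losing more than 92% of the exposure from a properly formulated dose is implausible, however. Some antifungals inhibit their own metabolism, but linear kinetics and full washout remove that concern along with carryover. The patch might give higher concentrations at late times without approaching the larger total area.

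Intravenous is the expected answer, with high confidence. The paperwork can go ahead on that basis, and no patch pilot is needed to settle the ranking.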